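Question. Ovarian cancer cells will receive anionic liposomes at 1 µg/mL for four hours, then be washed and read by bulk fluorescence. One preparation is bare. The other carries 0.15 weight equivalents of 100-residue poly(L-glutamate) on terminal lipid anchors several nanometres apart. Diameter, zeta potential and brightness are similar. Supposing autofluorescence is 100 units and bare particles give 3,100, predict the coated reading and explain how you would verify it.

Model answer. Extra electrostatic repulsion is an unlikely source of difference, since the zeta potentials are similar. The important distinction is that one surface bears many long chains, each held at its tip. Long charged chains can span the gaps between anchors, probably creating a continuous hydrated screen against cell contact. Here that screen would cover lipid that binds cells unaided, so predicting at least 3,100 units would overestimate the result.

In one ovarian cancer line, poly(L-glutamate) grafted at this density leaves about a tenth of bare association. Applying that factor only to the signal above autofluorescence gives 100 + 0.1 × 3,000, or about 400 units, counting both bound and internalised particles.

The factor is empirical. The same polymer adsorbed over poly(L-arginine) raises association about tenfold, and a different graft, hyaluronan, can raise uptake in CD44-rich liver cancer cells. Every polymer and attachment format therefore needs comparison with bare particles in the cells concerned. I would run bare liposomes at 1 µg/mL alongside grafted ones at 1, 3, 10 and 20 µg/mL, correct for autofluorescence and brightness, and calculate the grafted-to-bare ratio of signal per dose where the response is linear.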